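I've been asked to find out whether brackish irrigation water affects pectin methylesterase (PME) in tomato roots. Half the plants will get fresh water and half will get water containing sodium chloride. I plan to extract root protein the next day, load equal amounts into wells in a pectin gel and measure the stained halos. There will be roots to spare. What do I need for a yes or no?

My plates would compare only extractable activity, since both extracts would work in the same gel, away from the conditions in the root. In Arabidopsis, salt treatment leaves that activity looking unchanged, although sodium salt in the gel strongly raises the reading and soluble pectin from treated seedlings gives stronger de-esterification signals. Perhaps salt stimulates existing enzyme and extraction removes the stimulus. Tomato needs its own check.

I'll divide one freshwater extract between gels supplemented with water or 100 mM NaCl, using 5 µg protein per well, equal buffer volumes and boiled extract on both. After a night at 37°C, I'll stain them. Unequal halos would tell me that my assay responds to salt.

For the roots themselves, I'll boil 2–3 mg of alcohol-insoluble residue from each group twice, for 1 h in 250 µL water each time. I'll pool each sample's supernatants, spot 5 µg sugar beside alkali-de-esterified controls, and probe with 2F4 in calcium-containing buffer, backed by LM18. That covers only soluble pectin, but I won't answer "no" without it.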